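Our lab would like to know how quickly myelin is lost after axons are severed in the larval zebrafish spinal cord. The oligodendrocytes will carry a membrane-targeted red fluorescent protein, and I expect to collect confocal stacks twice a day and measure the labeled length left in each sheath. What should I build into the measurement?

Build in a check of any gaps. In mouse cortex, sheaths deprived of axons can look fragmented yet may remain joined by dim membrane, and missing similar membrane in fish would overstate loss.

Beforehand, reimage a few broken-looking sheaths with greater power or averaging, seeking thin strands above background that follow the sheath in individual slices. If you see none, try two-photon on those sheaths if available. If either approach uncovers meaningful extra length, use it from baseline and count the strands as sheath. Otherwise, keep your usual settings and subtract the empty gaps.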